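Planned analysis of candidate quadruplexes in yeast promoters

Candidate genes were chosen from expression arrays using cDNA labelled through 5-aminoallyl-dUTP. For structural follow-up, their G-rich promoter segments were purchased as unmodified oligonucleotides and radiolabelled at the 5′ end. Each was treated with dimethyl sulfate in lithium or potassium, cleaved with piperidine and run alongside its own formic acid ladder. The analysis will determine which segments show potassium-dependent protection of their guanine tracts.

Standard assignments will apply, with ladder bands attributed to A and G and dimethyl sulfate bands to G. Additional bands must be allowed for in both reactions when the probed strand contains 5-aminoallyl-dU. In this project that residue was used only in the array cDNA, and the footprinted oligonucleotides contain none, so thymine positions will be treated as gaps.

Each lane will be aligned to its sequence at a distinctive cluster. Guanine protection will be reported as 1 − (potassium intensity / lithium intensity), using background-corrected values normalised to total lane signal.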